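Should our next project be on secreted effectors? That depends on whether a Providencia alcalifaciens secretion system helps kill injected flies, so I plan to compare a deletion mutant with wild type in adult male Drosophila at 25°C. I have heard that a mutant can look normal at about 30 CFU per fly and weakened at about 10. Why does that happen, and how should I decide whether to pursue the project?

The effect is real, but its cause has not been settled. It is known for a mutant of one P. alcalifaciens strain under your conditions, which kills like wild type at about 30 CFU and later and less often at about 10. Perhaps the larger dose saturates the assay and conceals a mild defect. It is also possible that the mutant inoculum holds fewer live cells, which would count for more at a small dose. You can design a sound test without choosing between these.

What matters most is to compare the strains just below full lethality before dropping the project. Even if some other mutant shows a clear delay at 30 CFU, yours could still be missed there.

1. Establish two doses. Where 30 CFU of wild type kills everything within three days, add about 10 CFU, and expect roughly one fly in twenty to be alive near day four. If none survive, go lower.
2. Inject both strains at both doses on the same day, with over 50 flies per group and a buffer control.
3. Plate each inoculum to confirm equal viable counts. Small inocula are proportionally noisier, so do not rely on optical density.
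4. Score survival every 2–6 hours for about four days, and run a log-rank test between strains at each dose.
5. If only the lower dose separates them, repeat it with counts checked again. A gap that persists at matched counts is low-dose attenuation. If it vanishes, do not call the mutant attenuated.
6. Complement the deletion before crediting the secretion system.

If the curves overlap even where some wild-type-infected flies survive, report no difference detected across those doses and give the project lower priority. If either dose shows a repeatable defect that complementation repairs, go ahead with the effector work.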